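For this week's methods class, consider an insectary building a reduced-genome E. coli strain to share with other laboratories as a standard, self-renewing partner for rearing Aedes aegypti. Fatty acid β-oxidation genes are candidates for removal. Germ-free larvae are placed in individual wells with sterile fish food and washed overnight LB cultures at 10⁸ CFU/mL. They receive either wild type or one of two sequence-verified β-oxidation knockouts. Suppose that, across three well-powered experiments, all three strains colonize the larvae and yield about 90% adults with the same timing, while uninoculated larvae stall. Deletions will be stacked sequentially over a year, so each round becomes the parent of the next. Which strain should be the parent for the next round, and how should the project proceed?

The result shows that β-oxidation is dispensable for producing adults under these conditions. At issue is whether the conditions represent the strain's intended job.

Contamination or nutritionally sufficient food cannot readily explain the rescue, because uninoculated larvae stall. Faulty mutants are excluded by sequencing, and three well-powered experiments make a large missed effect on emergence unlikely.

The inoculum is harder to dismiss. At 10⁸ CFU/mL, the bacteria start within a few doublings of what a well can probably support, with biomass built in LB. They need only last about a week beside fresh food. A self-renewing partner carried through rearing water might instead have to climb from 10⁴ to 10⁸, about thirteen doublings, while being grazed, and then survive lean intervals between cohorts. Fish food is typically around a tenth fat, and E. coli is known to use β-oxidation to recycle membrane lipids during starvation. The assay thus largely bypasses the stages where the pathway should matter. A twofold disadvantage per cycle would be invisible here but would compound to about a thousandfold over ten cycles.

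Regrowing the strain in LB for every cohort would ease that problem, but would leave another. Bacteria that cannot consume fatty acids may change the lipid supply to larvae. Emergence at 90% is near its ceiling and mainly shows that larvae passed a threshold size. It says little about adult reserves or egg production, on which a continuing colony depends.

Neither defect has been demonstrated, and the knockouts may well prove adequate. The costs are nevertheless very unequal. A postponed deletion can be added in a week or two, whereas a harmful early one would sit beneath a year of descendants, making the fault hard to trace and forcing their revalidation. That supports a fairly confident decision despite the uncertain biology.

Wild type should parent the next round, with other deletions proceeding. In parallel, both knockouts should be compared with it over about three mosquito generations, starting from a low inoculum without LB replenishment and recording bacterial counts and viable offspring. The deletion joins the lineage only if both hold up.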